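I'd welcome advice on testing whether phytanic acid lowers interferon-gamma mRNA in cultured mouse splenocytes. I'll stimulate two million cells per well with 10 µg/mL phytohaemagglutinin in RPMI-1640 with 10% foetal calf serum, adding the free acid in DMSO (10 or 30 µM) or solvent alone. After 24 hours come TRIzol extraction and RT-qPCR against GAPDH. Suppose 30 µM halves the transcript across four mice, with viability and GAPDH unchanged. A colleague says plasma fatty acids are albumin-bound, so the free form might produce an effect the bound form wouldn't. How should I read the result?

Read it as evidence that 30 µM phytanic acid roughly halves interferon-gamma mRNA in PHA-stimulated mouse splenocytes at 24 hours, under conditions where it is already mostly albumin-bound.

Your colleague's concern would carry weight in serum-free medium. However, 10% foetal calf serum supplies roughly 30 to 40 µM albumin, and each molecule has several strong fatty acid binding sites. Your top dose adds only about one phytanic acid molecule per albumin, within the ordinary range of total fatty acid loading in plasma. Binding is fast compared with a 24-hour incubation, so delivering the acid in DMSO or precomplexed to that same albumin should give essentially the same exposure. You don't need a separate albumin-conjugate arm to interpret this experiment.

With DMSO matched, unchanged viability and GAPDH argue against cell death or a shifting reference gene as explanations. Analyse the ΔCt values paired by mouse, report the fold change with its confidence interval, and show the 10 µM result alongside it. State the dose as 30 µM total phytanic acid in 10% serum.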